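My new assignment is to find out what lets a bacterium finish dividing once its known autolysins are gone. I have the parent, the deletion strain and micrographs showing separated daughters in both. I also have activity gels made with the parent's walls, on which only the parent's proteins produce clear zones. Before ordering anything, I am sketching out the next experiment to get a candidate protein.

I need a substrate that falls apart more readily, since ordinary walls may conceal limited cutting. I will cast autoclaved cells from a less cross-linked derivative of this very strain, analogous to *Enterococcus faecalis* lacking class A penicillin-binding proteins. Swapping backgrounds could cost me sensitivity. I will acid-strip half the cells and run both versions, because taking away wall polymers can destroy activity or strengthen it. Precedent is slim, so identically handled parental cells will tell me whether weakening matters. Another empty lane would leave the question open.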